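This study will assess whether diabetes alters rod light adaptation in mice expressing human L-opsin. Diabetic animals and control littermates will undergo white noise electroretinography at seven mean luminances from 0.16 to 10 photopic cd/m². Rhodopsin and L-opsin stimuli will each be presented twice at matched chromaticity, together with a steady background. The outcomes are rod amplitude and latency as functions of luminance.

Waveform classification will precede peak extraction. At approximately 2.5 to 10 cd/m², rhodopsin modulation is expected to evoke an inverted cone-like response approaching the L-opsin response in magnitude. Routine trough detection would assign its inverted P1 to the rod N1 and distort the group comparison.

Impulse responses and noise estimates will be derived by cross-correlation with pigment excitation. Rhodopsin responses distinguishable from noise will be classified by signed correlation with two templates: the lowest-luminance rod response and the negated, luminance-matched L-opsin response.

Outcome curves will be restricted to levels with normal rod morphology. Inverted levels will be reported separately, without sign correction or zero imputation. In eligible traces, N1 and N2 will be referenced to the mean of the first 6 ms, P1 to N1, and latencies to zero lag.

Repeatability will be assessed by pointwise correlation of duplicates, with particular caution near 2.5 cd/m². Because inversion is not a consistent finding among laboratories, the analyst will establish its presence and onset in each group.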